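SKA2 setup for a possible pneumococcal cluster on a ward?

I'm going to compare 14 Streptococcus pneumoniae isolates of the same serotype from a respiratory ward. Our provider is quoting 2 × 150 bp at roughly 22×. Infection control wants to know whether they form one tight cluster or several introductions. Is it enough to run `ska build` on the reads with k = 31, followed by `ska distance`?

A 150-base read holds only 120 k-mers of length 31, so your 22× becomes at most about 18× in k-mers, and less after quality filtering. With coverage that thin, the default of five copies per split k-mer deletes real variation. Expect most SNPs to vanish, which could merge separate introductions into one apparent outbreak.

Add `--min-count 3`. It puts sensitivity near 90%, much like Snippy, and seldom creates false SNPs. Real libraries may differ from the simulated reads behind that estimate, so confirm the number this way.

Give your shallowest samples to `ska cov` with `-k 31`. Its fitted cutoff, or the dip between the error and coverage peaks, tells you which lower value to try. Build three or four isolates with that and with 5, and inspect distances, missing sites and `ska nk` totals.

If totals exceed genome size, look for contamination or errors. If they remain well under it, map the reads or order more. If they approach it and missing sites decrease, rebuild all 14 at the lower count and send infection control those distances.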